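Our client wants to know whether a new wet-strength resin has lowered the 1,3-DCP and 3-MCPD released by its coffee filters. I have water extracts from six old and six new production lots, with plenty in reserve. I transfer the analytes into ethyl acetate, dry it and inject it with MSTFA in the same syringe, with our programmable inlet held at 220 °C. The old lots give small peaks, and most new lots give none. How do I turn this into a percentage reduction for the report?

Hold off on the percentage, because those missing peaks may reflect poor sensitivity. MSTFA boils near 130 °C and probably leaves your hot liner before finishing its reaction. Treating nondetects as zero would exaggerate the reduction.

1. Lower the inlet to 100 °C, which is the most important change. Use 60 seconds splitless, helium at 1.5 mL/min and a 60 °C oven. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of dry extract. Use a deactivated retention gap and propylene carbonate as a keeper.

2. Prepare a fully derivatized reference from equal volumes of standard and MSTFA, heated at 70 °C for 60 minutes. Leave its septum unpierced so that derivatives cannot escape.

3. Calculate apparent yield as co-injection area divided by reference area, corrected to equal injected amounts. This covers both reaction and transfer. Avoid optimizing on isotope ratios, which cancel the losses.

4. Scan 70, 100, 130 and 220 °C with four replicates each, choosing by the limiting analyte's yield and precision. This check matters because the evidence is narrow and laboratories disagree. Expect under half even at the optimum, and more scatter when too cold.

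5. Try ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. This may recover most of the 1,3-DCP response and about half for 3-MCPD.

6. Add a labeled analogue of each analyte to the reserve samples before extraction, and calibrate with the same injection. Partial conversion can then give accurate concentrations. If you need complete conversion, derivatize in vials at 70 °C for at least 45 minutes.

7. Verify matrix spikes at the reporting limit. Run blanks after high standards, since cool inlets can collect residues.

Finally, calculate each reduction as 100 × (1 − new mean/old mean). If new lots remain unquantifiable, substitute the reporting limit and state a minimum reduction.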